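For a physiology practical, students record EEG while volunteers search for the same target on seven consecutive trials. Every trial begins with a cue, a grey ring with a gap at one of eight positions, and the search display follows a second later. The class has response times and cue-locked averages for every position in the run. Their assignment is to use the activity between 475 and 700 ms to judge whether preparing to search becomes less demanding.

A hasty report that treated this activity as a shrinking negativity would get the meaning of a voltage change backwards.

**1. When does the usual late positive component (LPC) reading fail?**

It can fail when the cues are photographs of objects. These can evoke a frontocentral negative slow wave that diminishes with repetition, making voltage rise without any rise in effort.

**2. Does that concern apply to this class?**

No, because the cue is a gapped ring. Simple shapes like this evoke the conventional LPC, so the students should score it as usual. They can use averaged mastoids and a 200 ms pre-cue baseline, view the centroparietal positivity in the overall average, and take each volunteer's mean there over 475–700 ms. A repeated-measures ANOVA with Greenhouse–Geisser correction then compares the seven positions.

**3. What would a decline mean?**

Lower voltage on later trials would indicate a smaller LPC, consistent with reduced memory load or anticipated effort. Faster responses across the run would support that conclusion.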